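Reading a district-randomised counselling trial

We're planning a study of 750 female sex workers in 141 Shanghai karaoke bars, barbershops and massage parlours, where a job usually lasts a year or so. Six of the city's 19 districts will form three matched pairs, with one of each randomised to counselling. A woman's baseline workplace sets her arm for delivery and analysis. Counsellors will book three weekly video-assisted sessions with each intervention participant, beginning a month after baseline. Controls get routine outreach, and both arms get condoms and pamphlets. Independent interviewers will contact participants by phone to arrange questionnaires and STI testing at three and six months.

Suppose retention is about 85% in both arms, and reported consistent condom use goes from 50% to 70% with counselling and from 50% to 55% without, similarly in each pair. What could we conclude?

Movement between workplaces could blur the arms, so its timing matters. With jobs lasting about a year, roughly 10 to 15% of women would move before counselling ends at around seven weeks, and roughly 40% by six months. Yet only three of the other 18 districts belong to the opposite arm, so even if every mover changed district at random, only about 7% would cross over. Crossing also does not switch treatment, because sessions are booked individually by baseline assignment, and phone follow-up keeps movers in the study. Second-hand advice might shave a point or so from the 15-point difference in improvement, far too little to alter the reading.

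Precision depends on having three randomised pairs. About 640 retained women give roughly 105 per district, implying a sampling error of around four to five points on the overall effect. A paired analysis has two degrees of freedom and a 95% multiplier of 4.3, so a standard deviation of three points among pair effects gives about ±7, while six gives about ±15. Agreement across pairs is therefore valuable, although an exact randomisation test, with only eight allocations, cannot give a two-sided p below 0.25.

Counselled women may also feel more pressure to report condom use. Explaining the whole difference would require about one in three of those who would otherwise report inconsistent use to change only their answer. Independent interviewers and condom promotion in both arms make that less likely, though some inflation is plausible.

The reasonable conclusion is that counselling probably raised reported consistent condom use by about 15 percentage points beyond routine outreach, consistently across these pairs and with equally good retention. Job changes do not undermine that comparison. The estimate should carry a district-level interval, which may be wide, and any claim of fewer infections must rest on the STI results.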